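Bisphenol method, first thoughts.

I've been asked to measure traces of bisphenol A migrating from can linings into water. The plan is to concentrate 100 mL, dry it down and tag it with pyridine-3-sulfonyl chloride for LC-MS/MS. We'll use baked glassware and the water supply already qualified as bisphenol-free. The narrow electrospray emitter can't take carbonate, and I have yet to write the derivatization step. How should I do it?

Background contamination is everyone's first thought with this compound, but the glassware and water take care of the usual sources.

What remains open is finding a new promoter for a reaction normally run in buffer. Promoters aren't interchangeable across reaction partners, and a poor pairing can give tidy peaks that are simply smaller than they should be. I could validate such a method and never learn why it misses weakly leaching cans.

My instinct would be DMAP. For estradiol, another phenol, it works with an activated aryl fluoride, yet yields about 40% as much as carbonate with my reagent, and 70% with dansyl chloride. Quinuclidine equals carbonate with both, perhaps through its greater basicity. I can only suspect the same ranking for bisphenol A.

So I'll begin with quinuclidine free base in acetonitrile, enough to neutralize the HCl released, and try 60 °C for 15 minutes. I'll vary base and time until the product signal plateaus. Then I'll derivatize equal spikes in carbonate, desalt both sets alike, and adopt quinuclidine if its absolute areas come close to the buffer's.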